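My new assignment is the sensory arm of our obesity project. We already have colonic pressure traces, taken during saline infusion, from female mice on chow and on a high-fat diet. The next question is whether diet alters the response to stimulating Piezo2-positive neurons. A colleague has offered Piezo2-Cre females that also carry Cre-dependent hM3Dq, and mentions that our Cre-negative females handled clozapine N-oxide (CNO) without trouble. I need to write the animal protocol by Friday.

Those Cre-negative animals tell me nothing about safety, since they do not express the receptor. The offered females express it everywhere Piezo2-Cre has been active, and a routine CNO dose would kill them even though their brothers would cope. I cannot write in a hundredfold reduction or an intrathecal route as a fix. Very low systemic doses and tiny spinal ones both impair breathing in these females, and neither has a known safe, effective range. I will decline the gift and target only neurons supplying the colon.

My protocol will read as follows.

1. I assign plain Piezo2-Cre mice, genotyped as negative for the hM3Dq allele, to each diet. Males go in too, with chow-fed males as my positive control.
2. I dilute about 5 µL of retrograde AAV-hSyn-DIO-hM3Dq-mCherry in 20 µL of saline, and tune the amount by checking labeling on both diets.
3. At surgery, I place four injections in the muscle layer along 1 cm of colon, about 3 cm from the anus, missing the lumen and vessels.
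4. I continue the diets through two months of expression.
5. I measure baseline pressure amplitude, inject CNO intraperitoneally at 2 mg/kg, and stay with the first females to watch their breathing.
6. I measure again within one to two hours. A preliminary time course will show whether this window, taken from transgenic males, suits my animals.
7. I section T13–L2 and L6 ganglia, expecting mCherry, and L4, expecting none. I also collect vagal and upper thoracic ganglia.
8. I assess diet effects within each sex and test sex by treatment.

I should warn the group that females may not sensitize at all. With good labeling and responsive males, I would report that outcome without reaching for more CNO. Support for this expectation is slim and does not cover obesity, so I will give confidence intervals and leave room for small effects.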